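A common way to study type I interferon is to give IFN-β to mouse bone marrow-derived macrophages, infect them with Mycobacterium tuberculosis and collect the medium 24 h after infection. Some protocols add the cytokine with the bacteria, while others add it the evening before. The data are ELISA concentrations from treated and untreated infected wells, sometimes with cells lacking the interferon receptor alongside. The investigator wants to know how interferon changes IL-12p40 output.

The concentration at harvest reflects both the state of the cells when they met the bacteria and the signals they received afterward. IFN-β can affect each.

Given near infection, it raises IL-10, which helps suppress IL-12p40 and TNF-α. Given 8–12 h earlier, it still raises IL-10, yet IL-12p40 increases, as does TNF-α to a lesser degree. Early exposure may prime the cells, although that mechanism is unproven. Reasoning from IL-10 alone therefore gives the wrong sign for long pretreatments.

It follows that the effect must be written as a function of the lead time t between addition and infection:

R(t) = concentration in treated infected wells / concentration in matched untreated infected wells.

1. To vary t alone, add 2 ng/ml IFN-β at 12, 8, 4, 2 and 0 h beforehand, then infect together and harvest together. Keep any washout consistent so that priming is not confused with continued exposure.
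2. Calculate R at each lead. For IL-12p40, expect values below one at 0–2 h and above one at 8–12 h. Estimate their size and the crossing point from independent experiments.
3. Since a reversal requires both signs, confirm that R(0) is below one in the same experiment.
4. Calculate R for TNF-α, IL-10 and IL-1β too. IL-1β suppression should fade at 12 h without reversing.
5. Since removing IL-10 signaling raises the baseline, test its role by comparing ratios with and without it at each lead.

Receptor deletion corresponds to no value of t, because it removes endogenous signaling throughout. It needs its own prediction: without added IFN-γ, expect less IL-12p40, TNF-α and IL-10, and more IL-1β.

Evidence for the reversal is limited, so repeat the series for another dose, stimulus or cell type. A rise in p40 establishes neither bioactive IL-12p70 nor protection in animals.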